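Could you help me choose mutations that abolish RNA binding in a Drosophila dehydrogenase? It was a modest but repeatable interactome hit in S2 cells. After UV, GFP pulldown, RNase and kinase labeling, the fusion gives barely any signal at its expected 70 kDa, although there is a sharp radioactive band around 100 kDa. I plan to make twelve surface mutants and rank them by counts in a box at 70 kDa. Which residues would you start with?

First establish which band your mutants should be scored on. The 100 kDa signal could be a scarce form of your enzyme that does much of the binding, in which case your box would mostly rank noise.

1. Blot that same membrane for GFP, including long exposures, and align it with the radioactivity. Look for GFP at 100 kDa, and confirm that untagged cells give neither signal. Unmatched label could be a partner's.

2. Check unirradiated cells. An unlabeled GFP band there rules out an RNA adduct as the cause of the shift, but could still have formed after lysis. Exclude cleavage with a lysate time course, with and without protease inhibitors, especially if faster bands also appear.

3. Quantify every form as background-corrected counts over its own unsaturated GFP signal. Keep scoring 70 kDa too, since it may carry RNA that labels poorly.

4. Such minor binders are sparsely documented, so identify yours by denaturing repurification and mass spectrometry.

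Then choose residues. For each mutant, also measure the minor form's share in the input, so you can distinguish losing the form from losing its RNA contact.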